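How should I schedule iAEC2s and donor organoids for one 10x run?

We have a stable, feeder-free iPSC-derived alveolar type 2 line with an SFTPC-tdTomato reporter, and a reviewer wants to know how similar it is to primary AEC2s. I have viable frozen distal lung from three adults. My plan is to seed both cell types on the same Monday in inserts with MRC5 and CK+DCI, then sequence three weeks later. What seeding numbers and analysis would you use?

Best answer: Leave the MRC5 out of your iAEC2 wells, and plate those wells two weeks after the donor cells.

Primary AEC2s depend on fibroblasts in this medium. iAEC2s react to them by losing SFTPC and NKX2-1 inside seven days, with a fraction becoming KRT5-negative, KRT17-positive transitional cells. Your plan would therefore understate the resemblance. They also need only about a third as long to reach confluence, and prolonged culture raises KRT8 and KRT17.

1. Pilot your growth rates, since the dates below are starting points. You want similar confluence at capture.
2. Three weeks out, combine 5,000 sorted primary AEC2s and 50,000 MRC5 in 100 µL of 1:1 Matrigel and medium per 24-well insert. Avoid splitting them, which reduces SFTPC and colony formation.
3. One week out, put dissociated iAEC2s into feeder-free Matrigel droplets at 400 cells/µL. Control for format with inserts holding 10,000 in 100 µL of the 1:1 mix.
4. Change CK+DCI on alternate days, using 500 µL below each insert.
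5. At capture, add uncultured AEC2s from the same three donors, because even primary organoids lose maturation and immune expression.
6. Sort for viability, adding EPCAM selection for cocultures. Record tdTomato, expecting over 95% positive iAEC2s, but don't gate on it or you will discard drifting cells.
7. Look for clusters with little SFTPC and abundant KRT17, KRT8 and CLDN4. Compare samples by Pearson correlation across roughly 3,000 variable genes. Score maturation phase by phase, because iAEC2s cycle far more and proliferating cells score lower.

Tell the reviewer that feeders and duration differ, so origin alone cannot explain every difference. The fibroblast response has not been established across lines, feeders or media. You can check yours with a separate seven-day coculture, reading SFTPC and KRT17 against feeder-free wells.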